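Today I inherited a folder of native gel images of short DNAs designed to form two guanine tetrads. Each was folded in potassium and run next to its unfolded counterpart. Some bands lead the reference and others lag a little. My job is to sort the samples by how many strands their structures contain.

Sorting by position could invent dimers, since a monomer's loop arrangement can be enough to make it lag. I'll leave those bands unassigned and look for several imino peaks above 12.0 ppm, immediate loss of all imino signals in D2O, and matching heating and cooling curves. Together those support one strand. Lower shifts, overnight protection and hysteresis suggest more. Cutting DNA or potassium tenfold should enrich whichever peaks belong to monomers. I'll note every concentration, because multimers in my NMR tube could be negligible in the dilute gel samples.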